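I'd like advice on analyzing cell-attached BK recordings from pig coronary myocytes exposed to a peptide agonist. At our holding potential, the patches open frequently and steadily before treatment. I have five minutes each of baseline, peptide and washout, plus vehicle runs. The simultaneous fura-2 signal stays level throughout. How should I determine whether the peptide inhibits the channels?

Use the ordinary before-and-after comparison. It becomes misleading when an agonist raises calcium, stimulating BK channels while also inhibiting them, especially if resting openings are scarce. That case calls for elevating calcium with ionomycin first. Your fura-2 signal is unchanged and your baseline is active, so you can proceed directly.

Calculate NPo, the time-averaged number of open channels, for each period, and report 1 − NPo(peptide)/NPo(baseline) per cell. Compare this with vehicle, look for recovery on washout, and check that single-channel amplitude holds steady.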